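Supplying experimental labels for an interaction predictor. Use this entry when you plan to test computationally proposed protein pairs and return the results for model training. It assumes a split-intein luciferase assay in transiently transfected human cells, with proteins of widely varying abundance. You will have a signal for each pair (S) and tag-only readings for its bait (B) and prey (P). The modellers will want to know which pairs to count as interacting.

Most people would first threshold S/(B × P). In HEK 293T transfections, though, background only roughly quintuples per tenfold increase in B × P, so those labels would carry a bias against high-product pairs. The background most likely reflects the intein halves' own residual affinity, while its shallow rise could stem from either non-mass-action splicing or a detection floor or ceiling.

1. Run dozens of improbable pairings alongside the candidates and known positives, matching the candidates' B × P range. These define background.
2. Fit log S = α + β·log(B × P) to those pairings only. Refit for every screen, since other cells or tags may change the slope.
3. Score pairs as measured minus fitted log S. This removes the trend before the model can learn it.
4. Verify that withheld negatives score level, and flag out-of-range pairs, whose backgrounds are extrapolated.
5. Label pairs that outscore every negative as interacting. About half of true interactions will fall short, so export the remainder as unresolved.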